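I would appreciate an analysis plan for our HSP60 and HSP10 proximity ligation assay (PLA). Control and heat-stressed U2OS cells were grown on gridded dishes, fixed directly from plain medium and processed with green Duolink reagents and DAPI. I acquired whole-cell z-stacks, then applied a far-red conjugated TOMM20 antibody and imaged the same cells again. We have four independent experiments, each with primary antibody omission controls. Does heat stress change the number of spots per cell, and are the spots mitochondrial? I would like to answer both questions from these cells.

The usual approach takes count and location from the same cells, and its weakness is that a mitochondrial label applied beforehand may affect the count. In particular, loading MitoTracker Red CM-H2XRos before fixation can reduce PLA spots, which is a reason to count on separate, dye-free coverslips. Your cells had no such dye, and you recorded the spots before adding the TOMM20 antibody. The counterstain cannot have altered those images, so go ahead with the same cells.

1. Take the first round of z-stacks, confirm that they span whole cells and share acquisition settings, and make maximum projections.
2. Choose a spot threshold using the antibody omission controls. Apply it unchanged to the control and heat-stressed images.
3. Divide total spots by the number of nuclei to obtain spots per cell for each condition in each experiment.
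4. Find the same cells in the second round using the grid. Check that the channels are aligned, then overlay spots on TOMM20 in single optical planes. Projections can make a spot above or below a mitochondrion appear to lie within it.
5. Measure TOMM20-positive area per cell with one segmentation procedure throughout. This shows whether a difference in counts could simply reflect a different amount of mitochondria.
6. If mitochondrial content changes, also report mean spots per cell divided by mean mitochondrial area per cell. Keep the unnormalized counts beside that ratio.
7. Compare the conditions using the four independent experiments as your replicates, and show the negative controls alongside them.

There is no need to repeat the work with an extra set of dishes or to adjust the counts for staining. Your first images supply the numbers, and your second images supply location and mitochondrial content for those very cells.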